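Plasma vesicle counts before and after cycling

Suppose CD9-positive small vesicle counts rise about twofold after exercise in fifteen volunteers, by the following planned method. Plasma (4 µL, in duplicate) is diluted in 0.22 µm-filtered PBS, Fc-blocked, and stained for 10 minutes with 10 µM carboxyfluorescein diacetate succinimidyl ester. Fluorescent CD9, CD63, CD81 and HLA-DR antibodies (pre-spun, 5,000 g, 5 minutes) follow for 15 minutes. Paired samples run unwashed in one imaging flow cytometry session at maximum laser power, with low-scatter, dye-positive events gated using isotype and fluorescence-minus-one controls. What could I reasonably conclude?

Because you don't wash, antibody clumps or dye particles could be counted, and a 5,000 g spin won't remove the smallest. However, an event must be both dye-positive and CD9-positive, and paired samples share the same reagents and session. A constant background would shrink the fold change. To create a doubling, it would have to rise selectively after exercise by as much as the entire baseline count, which is unlikely. Reagents in buffer alone and detergent-treated plasma would measure that background better than isotypes do.

Exercise also concentrates plasma, but a volume loss of roughly 10–15% raises counts only about 1.1- to 1.2-fold. You can correct for that using haematocrit and haemoglobin. Platelets carry CD9 and can shed vesicles during handling, though prompt, identical processing makes this an unlikely explanation for a consistent doubling.

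You could reasonably conclude that the concentration of detectable circulating CD9-positive small vesicles roughly doubles after cycling. The relative change is more secure than the absolute count, since the dimmest vesicles will be missed. The result would not establish that they are exosomes, which cells released them, or whether release rose or clearance fell.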